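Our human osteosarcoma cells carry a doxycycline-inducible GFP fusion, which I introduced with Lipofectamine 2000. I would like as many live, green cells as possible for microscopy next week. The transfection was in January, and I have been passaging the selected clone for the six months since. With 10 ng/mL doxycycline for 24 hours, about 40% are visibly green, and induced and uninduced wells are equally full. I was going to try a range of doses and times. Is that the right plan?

Yes, go ahead with the dose and time series. The deciding fact is that your cells last encountered lipid-DNA complexes six months ago.

During a fresh lipofection, a sensitive line can lose many cells to caspase-dependent apoptosis. That is when adding a pan-caspase inhibitor such as Q-VD-OPh just before the complexes, and keeping it present, can increase survival and the expressing fraction. Next week's experiment involves no complexes, so that trigger is absent and there is no reason to add the inhibitor. Incomplete induction is the first thing to test.

1. Seed equal numbers of healthy cells, sparsely enough that they will not overgrow by the last time point. Include parental cells to establish background fluorescence.
2. The next day, add freshly diluted doxycycline at 0, 10, 30, 100, 300, and 1,000 ng/mL. Use three wells for each dose and harvest time.
3. Harvest at 24 and 48 hours. For the later harvest, renew the medium and doxycycline after the first day, noting whether any cells have detached.
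4. Count the cells, add a viability dye, and measure GFP by flow cytometry with one gate for all samples.
5. Calculate the number of live cells multiplied by their green fraction for each well. Select the lowest dose and shortest time that bring this number to its plateau.
6. Inspect that condition under the microscope. Make sure the fusion is bright enough and correctly located, since excessive expression can produce aggregates or mislocalization.
7. Use those settings for your imaging dishes, keeping the same number of cells per unit area.

If a distinct dark population remains at the highest doses, some cells may have silenced or lost the construct, or the clone may be mixed. In that event, thaw an early vial or reclone, and repeat the induction series.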